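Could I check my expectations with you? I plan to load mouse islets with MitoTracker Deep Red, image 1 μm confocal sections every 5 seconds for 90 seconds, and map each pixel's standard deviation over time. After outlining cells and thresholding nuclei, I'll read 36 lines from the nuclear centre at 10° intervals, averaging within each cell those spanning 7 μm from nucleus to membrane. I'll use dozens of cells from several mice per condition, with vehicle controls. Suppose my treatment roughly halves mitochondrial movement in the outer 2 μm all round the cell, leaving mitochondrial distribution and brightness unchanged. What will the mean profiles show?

During the recording, a peripheral mitochondrion shifts, pauses and bends, making the pixels at its edges brighten and dim. After treatment it carries the same dye and occupies the same region, but crosses fewer pixels. Nineteen frames over 90 seconds impose a modest light dose at ordinary settings, shared by the vehicle controls, so it should remain in the state of interest while measured.

That mitochondrion could lie between two sampling lines. At roughly 10 μm from the nuclear centre, lines 10° apart are separated by about 1.7 μm, so some will certainly be missed. To distort the mean, however, the missed organelles would have to respond differently from those sampled. The angles are arbitrary and the effect extends all round the cell, so the gaps add scatter that averages down over dozens of cells. Keeping only 7 μm spans favours the roomier side of each cell, but that side is affected too, and equal lengths keep the outer zone aligned.

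The other concern is that standard deviation is not proportional to speed. Photon noise supplies a floor, and a pixel crossed repeatedly can show similar variance at either speed. Erasing the effect would require noise to dominate or most mitochondria to travel many times their own size even after treatment. Much mitochondrial movement over 90 seconds consists of small local displacements, so a compressed difference is more likely than a lost one.

The mean profiles should therefore overlap for roughly the first 5 μm from the nuclear edge, with the treated curve falling below vehicle over the last 2 μm. The transition will be slightly blurred, and the drop probably somewhat less than half. Both curves may decline near the membrane where mitochondria thin out, so the separation between them is the measure of the effect.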